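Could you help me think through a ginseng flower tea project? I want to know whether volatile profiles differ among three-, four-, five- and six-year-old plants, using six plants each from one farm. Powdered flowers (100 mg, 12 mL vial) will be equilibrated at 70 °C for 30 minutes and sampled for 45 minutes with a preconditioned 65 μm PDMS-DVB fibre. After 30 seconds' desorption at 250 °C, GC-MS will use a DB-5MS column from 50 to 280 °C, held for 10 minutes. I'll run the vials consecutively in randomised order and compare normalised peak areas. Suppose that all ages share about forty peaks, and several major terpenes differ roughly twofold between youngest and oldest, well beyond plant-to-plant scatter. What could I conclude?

Let's start with what the fibre needs from a sample. Headspace extraction is simplest in dilute, uniform liquids, where each compound partitions independently. We have a plant powder and an adsorptive coating, so moisture and particle size affect release, and abundant terpenes can compete for sites. But we're comparing the same tissue at the same mass, temperature and time. Provided we pick at the same flowering stage and dry and mill alike, those effects should be largely shared. They would need to differ strongly with age to manufacture a twofold change.

Now let's consider peaks that don't belong to the flower. Thirty seconds is a short desorption, so some heavier terpenes could stay on the fibre, and room air or septa could add background. Suppose, roughly, that 5% carries over. A sample at 1 following a sample at 2 reads about 1.1, which is nowhere near a doubling. Because we've randomised the order, the residue won't consistently favour one age, and it will mostly blur differences. Background would have to rival the major terpenes and also track age. An empty-vial run after a sample will identify stray minor peaks, and a fibre bake between vials will reduce residue.

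We should also remember that normalised areas are shares, so a rise in one dominant compound lowers the others. Ratios between peaks will help us see which are moving, but a changed share is still a changed profile.

So we can conclude that, on this farm, the four ages have much the same set of detectable volatiles in different proportions, with several major terpenes differing about twofold in relative headspace abundance between three- and six-year-old plants. We'd call these age-associated differences, particularly if the ages occupy separate beds, and treat library identifications as tentative. Whether the brewed teas smell or taste different would need an infusion and sensory test.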